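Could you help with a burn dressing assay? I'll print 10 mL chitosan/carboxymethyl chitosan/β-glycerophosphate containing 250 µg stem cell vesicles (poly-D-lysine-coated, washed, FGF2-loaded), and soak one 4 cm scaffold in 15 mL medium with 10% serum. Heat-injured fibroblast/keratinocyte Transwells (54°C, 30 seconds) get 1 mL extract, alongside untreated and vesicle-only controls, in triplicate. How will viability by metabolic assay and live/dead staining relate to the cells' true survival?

Let's start with what reaches the cells. Even complete release gives us only 250 µg in 15 mL, about 17 µg/mL of vesicles. Washed poly-D-lysine should be a fraction of that, and serum and carboxymethyl chitosan will bind much of it, so toxicity from the coating is unlikely.

Glycerophosphate is more plentiful and escapes within hours. If we assume a 3 mL scaffold at 0.2 M, we get roughly 30 mM, adding 80 mOsm/kg to the medium's 300. That could stress cells, and a thicker scaffold could kill some. But those deaths would be real, and both assays would register them, so survival would still be reported fairly.

Could FGF2-driven growth pass for survival? These cells double in roughly a day or more, and heat stalls them, so we expect a modest contribution at 24 hours, but a substantial one after several days.

We should therefore expect both assays to track true survival reasonably well and rank the groups similarly. Read at about 24 hours in fresh assay medium, and count live cells per area, since dead ones detach. Later metabolic readings will reflect survival plus regrowth.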